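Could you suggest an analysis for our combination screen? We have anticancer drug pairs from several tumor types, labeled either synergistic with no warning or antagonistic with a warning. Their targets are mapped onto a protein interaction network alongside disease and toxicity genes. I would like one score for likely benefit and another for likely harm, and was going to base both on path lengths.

Path lengths will probably give you the same signal twice. Synergistic, warning-free pairs tend to be nearer to disease genes and also nearer to toxicity genes, so a short distance is no evidence of harm.

Build your two scores by propagation instead. On STRING edges scoring above 400, spread p₀ evenly over a pair's pooled targets and repeat p ← 0.5Wp + 0.5p₀ until it settles, with W the normalized adjacency matrix. Remove the targets, rank the remaining genes, and cut the curve where it lies farthest from the line between its endpoints. Test the top portion by positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.

Within each tumor type, compare normalized scores using rank-sum tests, looking both ways. Disease enrichment should be higher for synergistic pairs, and general toxicity and liver injury enrichment for flagged ones. Heart and nerve toxicity can still run backward, so examine the genes those sets share with the disease. Because your labels bundle synergy with safety, groups defined only by warnings may differ less.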